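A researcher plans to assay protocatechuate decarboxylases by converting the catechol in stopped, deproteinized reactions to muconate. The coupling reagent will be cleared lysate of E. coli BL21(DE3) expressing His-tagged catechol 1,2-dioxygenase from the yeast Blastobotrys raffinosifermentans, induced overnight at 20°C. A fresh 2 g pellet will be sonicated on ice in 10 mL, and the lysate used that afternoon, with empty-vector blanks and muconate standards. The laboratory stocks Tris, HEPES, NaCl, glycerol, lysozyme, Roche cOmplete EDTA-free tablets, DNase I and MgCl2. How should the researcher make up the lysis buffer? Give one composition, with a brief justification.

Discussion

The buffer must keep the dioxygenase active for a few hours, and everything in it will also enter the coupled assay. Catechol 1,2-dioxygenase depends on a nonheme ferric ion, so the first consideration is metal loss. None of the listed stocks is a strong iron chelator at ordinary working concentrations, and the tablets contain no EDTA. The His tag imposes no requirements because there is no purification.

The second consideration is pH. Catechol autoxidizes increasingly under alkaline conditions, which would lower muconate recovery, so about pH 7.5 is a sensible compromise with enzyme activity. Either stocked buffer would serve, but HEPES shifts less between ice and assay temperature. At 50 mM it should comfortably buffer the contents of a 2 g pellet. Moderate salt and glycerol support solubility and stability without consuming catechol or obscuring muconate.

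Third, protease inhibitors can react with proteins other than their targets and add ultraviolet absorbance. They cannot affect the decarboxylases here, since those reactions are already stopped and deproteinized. The dioxygenase, however, would sit in the full-strength cocktail all afternoon, and the absence of EDTA does not show that it tolerates the other ingredients. Reasoning goes no further than that doubt. It is by experiment on this particular enzyme that cOmplete EDTA-free was found to be capable of removing nearly all its activity, although the evidence is narrow and the cause unidentified. A lysate weakened in that way would make good decarboxylases look poor, and neither empty-vector blanks nor muconate standards would expose it. Comparing catechol conversion at 260 nm in aliquots with and without cocktail would show the effect, if an inhibitor were ever needed.

There is little to gain from that risk here, because BL21(DE3) lacks Lon and OmpT and the extract is used fresh and cold. Sonication breaks the cells and shears their DNA, so lysozyme, DNase I and magnesium are also unnecessary.

The researcher should use 50 mM HEPES-NaOH at pH 7.5, 100 mM NaCl and 10% glycerol, with no inhibitor tablet. This takes 0.5 mL of 1 M HEPES, 0.2 mL of 5 M NaCl and 1 mL of glycerol, brought to 10 mL with water and chilled.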